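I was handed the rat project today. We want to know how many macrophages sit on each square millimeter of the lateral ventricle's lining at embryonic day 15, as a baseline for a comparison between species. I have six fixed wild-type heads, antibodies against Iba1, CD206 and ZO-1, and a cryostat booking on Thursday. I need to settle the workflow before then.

Most people would freeze the heads whole and collect sections on slides, trusting the glass to hold everything. But my cells merely cling to the edge of a cavity. In mice they detach and heap up on the slide, which lowers surface counts and creates false floaters. Staining uncovered slices in wells strips them patchily, so I couldn't apply a correction factor either.

I need something covering them before the washes begin. I'll block each brain in agarose with the ventricles closed and take roughly 500 µm slices on the vibratome. Cutting opens the lumen, so the step that matters most comes next. With as little handling as possible, I'll drop fresh agarose onto every slice, coverslip it until set, and uncover it. I'll pilot 2–3% low-melting agarose near 37°C.

Antibodies will go through the gel, initially for one to three days. I'll count attached macrophages per ZO-1 area at evenly labeled depths clear of both faces, tallying loose ones separately.

Support for this is slim and comes from reporter mice. I'll have to verify the markers in rat and look for empty stretches, aggregates and cells on the glass.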